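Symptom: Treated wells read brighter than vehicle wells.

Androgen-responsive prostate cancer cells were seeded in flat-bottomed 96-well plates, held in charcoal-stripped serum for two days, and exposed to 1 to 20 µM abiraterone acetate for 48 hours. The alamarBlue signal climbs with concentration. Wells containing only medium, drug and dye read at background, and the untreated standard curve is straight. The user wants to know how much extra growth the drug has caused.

Explanation: Fluorescence depends both on how many cells are present and on how much dye each one reduces. Under these conditions abiraterone acetate, like enzalutamide, appears to increase reduction per cell, so the signal can climb while DNA and ATP stay level or slip. Your controls cannot detect this, because the blank has no cells and the standard curve has no drug.

Remedy: Run matched wells for alamarBlue, DNA and ATP at every concentration, and examine the cells under the microscope. Subtract blanks and express each readout as a fraction of the stripped-serum vehicle. Use DNA or direct counts for cell number, and claim growth only if they increase.

Next, calculate R = relative fluorescence / relative DNA. The dye overstates cell number by 100 × (R − 1) percent. If R stays above one in independent repeats, report increased reducing activity per unit DNA.

Scope: This behaviour is documented by one laboratory in very few lines. Use a pilot plate to establish its size in yours.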